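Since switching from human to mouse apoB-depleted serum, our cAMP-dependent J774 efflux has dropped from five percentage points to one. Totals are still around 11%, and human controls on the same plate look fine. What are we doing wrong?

Probably nothing. About one point out of 11% is what I'd expect from apoB-depleted mouse serum, and your human controls show that the cells and cAMP are working. Mice lack CETP and carry most of their cholesterol in large HDL, which keeps the total high through ABCA1-independent routes. They may also have less pre-beta HDL for ABCA1 to use, though that explanation is uncertain.

Treat the difference as biology, and report basal and total efflux alongside it. A small difference between two large values is noisy, so use your current scatter to choose well and animal numbers. Keep negative differences when averaging, and compare groups with mice as the replicates.

If you want to rule out a technical contribution, check these on one plate with and without cAMP:

1. The dose may be too high, letting basal efflux mask the response. Titrate pooled mouse serum at 0.25, 0.5, 1 and 2%, and try two hours alongside four. Choose the condition with the best difference relative to replicate scatter.
2. Handling may have altered the small, lipid-poor particles that ABCA1 uses. Compare your samples with fresh mouse serum kept cold, and use single-thaw aliquots if they differ.
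3. The depletion may be removing some large, apoE-rich HDL or other acceptors. Compare whole and depleted serum at matched serum concentrations. Whole serum is a reasonable option for chow-fed wild-type mice, which have little apoB lipoprotein.

Include apoA-I at 10 to 20 µg/mL to show the available window, and subtract separate no-acceptor blanks with and without cAMP.

If ABCA1 is your main question, inducible ABCA1-expressing BHK cells usually give a wider window.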